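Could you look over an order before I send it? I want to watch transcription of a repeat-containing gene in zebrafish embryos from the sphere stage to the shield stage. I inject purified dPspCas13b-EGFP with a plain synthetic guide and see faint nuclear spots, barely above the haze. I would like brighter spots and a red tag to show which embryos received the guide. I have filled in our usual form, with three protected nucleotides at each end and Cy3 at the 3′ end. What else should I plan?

Move the Cy3 to the 5′ end and take all the chemistry off the 3′ end. PspCas13b guides end in the direct repeat, which the protein must recognize, and Cy3 there can abolish the labeling you already have. On the free spacer end, the dye alone can improve contrast.

Order 5′-Cy3-spacer-repeat-3′-OH, HPLC purified, and write "repeat unmodified" on the form. You may also put 2′-O-methyl phosphorothioate on the first three spacer nucleotides. The repeat needs no protection for imaging through gastrulation.

Preassemble about 5.6 µM protein with 8.4 µM guide and inject about 1 nL at the one-cell stage. Resist adding more protein, since it raises the haze.

Inject siblings with your plain guide and with a non-targeting guide, and compare signal-to-noise. This matters because the warning about the repeat rests on one dye, one guide and one ortholog. Count nuclear spots in the EGFP channel, leave out the large nucleolar aggregates, and confirm the spots by single-molecule FISH. Red fluorescence tells you only that the guide arrived.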